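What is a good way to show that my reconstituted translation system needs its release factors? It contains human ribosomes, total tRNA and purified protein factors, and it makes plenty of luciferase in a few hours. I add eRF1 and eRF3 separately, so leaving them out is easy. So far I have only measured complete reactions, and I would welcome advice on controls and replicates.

Most people omit both factors and expect a severalfold drop in light, but that assumes ribosomes stay stalled. Given hours, a mismatched aminoacyl-tRNA apparently decodes the stop, and the extended luciferase may still work. Activity can remain nearly intact, so make product size your main readout.

1. Tag the reporter at its N terminus. Count the codons from its stop to the next in-frame stop and to the transcript end, multiply by 0.11 kDa, and pick a gel that resolves those additions.

2. Run complete and release-factor-free reactions, plus one missing an elongation factor to show real loss of synthesis. Divide each between the luminometer and a Western blot.

3. Plot activity on a linear axis, expecting both main bars to be high. If a small gap matters, get a standard deviation from a pilot and use about 16 × (standard deviation / gap)² independent reactions per condition for 80% power at 5% significance.

4. Search the omission lane for longer products, which are your key evidence. Read the entire lane, since several weak bands can pass for poor synthesis and some normally sized protein may remain. Scale up if the signal is faint, and remove tagged elongation factor if it distorts the gel.

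5. Digest an aliquot with RNase A. A surviving shift suggests extra polypeptide, while a vanishing one indicates peptidyl-tRNA. To detect the latter, use a neutral-pH gel and a known stalling construct.

6. Before blaming contamination, blot every cell-derived component at its per-reaction amount for both factors, beside standards down to about one fiftieth of the working dose.

7. Repeat with another protein. Call no event factor-independent until an ordinary stop gives shifted products in that mixture.

This advice rests on one system with 6 mM magnesium, which may encourage miscoding, and other labs report mixed results. Check your own, since shorter or more accurate reactions may lose much more activity.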